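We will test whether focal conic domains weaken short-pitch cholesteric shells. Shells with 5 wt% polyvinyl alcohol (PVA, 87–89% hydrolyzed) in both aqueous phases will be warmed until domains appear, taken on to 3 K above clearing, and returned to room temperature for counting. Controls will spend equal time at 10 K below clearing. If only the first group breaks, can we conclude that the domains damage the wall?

The groups differ in a second way: only one has its molecular order erased and restored. That can be a hazard in itself for an adsorbed protective layer. On one untested account, some of the layer penetrates the liquid while order is absent, and its expulsion afterwards leaves parts of the interface naked.

Your treated shells would face that hazard, with PVA's acetate groups as the possible intruders, while the controls never would. At 5 wt%, 80–89% hydrolyzed grades allow shells to survive heating and then break within seconds of the isotropic-to-cholesteric transition. You should therefore expect your predicted result even if the domains are harmless, and a final count can't tell the difference.

Match the grade to the temperatures that each experiment needs. Shells that must be cleared and recovered stay intact with 5 wt% of 98–99+% hydrolyzed PVA in both phases. However, those grades also remove most or all of the anchoring change that creates your domains, so substituting one would change both suspects at once.

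For this question, keep the present PVA and never clear the shells. Measure the clearing onset on a separate sample, approach it at about 0.3 K/min, and stop once domains form, beginning roughly 1.5 K below it. Hold there, cool with the camera running, and compare those counts with the controls.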